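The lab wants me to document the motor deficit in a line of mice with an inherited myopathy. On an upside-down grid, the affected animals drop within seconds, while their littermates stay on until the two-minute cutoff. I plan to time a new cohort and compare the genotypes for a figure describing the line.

Hang time can hide an impairment when affected mice stay up about as long as controls. That happens in ataxic woozy mice at 16 weeks, where it takes pauses and hindlimb releases, the latter far commoner in healthy animals, to separate the groups.

My mice fall within seconds while their controls last the whole trial, so the stopwatch already shows the deficit. Extra video scoring isn't needed to reveal it. I'll time the falls blind to genotype and report latency with the number in each group reaching 120 s.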